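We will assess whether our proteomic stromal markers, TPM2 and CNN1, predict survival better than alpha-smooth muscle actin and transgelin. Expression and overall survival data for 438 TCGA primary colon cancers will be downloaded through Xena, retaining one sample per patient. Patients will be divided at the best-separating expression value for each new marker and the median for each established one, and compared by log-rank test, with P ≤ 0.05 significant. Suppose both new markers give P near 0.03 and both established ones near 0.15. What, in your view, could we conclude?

All four markers are tested in the same patients against the same outcome, so it might seem that any errors would cancel. However, the markers are given different opportunities to succeed. Each established marker gets one test at its median, while each new marker gets the best of potentially hundreds of splits, chosen using the survival data. That advantage falls entirely on one side.

It is easily large enough to explain the result. Searching the central 80% of cutpoints gives a marker unrelated to survival roughly a 40% chance of reaching a nominal P of 0.05. A minimum P of 0.03 corresponds to a corrected value of roughly 0.3 to 0.4, depending on the range searched, which is no stronger than the established markers' 0.15. Hazard ratios at the chosen cutpoints will also be exaggerated. Agreement between TPM2 and CNN1 adds little, because they belong to the same smooth muscle and myofibroblast expression programme as ACTA2 and TAGLN. All four are likely to be strongly correlated, and the established markers might well reach 0.03 if given the same search.

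Even with equal treatment, one P value below 0.05 and another above it would not show that the markers differ. Values of 0.03 and 0.15 correspond to z scores of about 2.2 and 1.4, and a claim of better prediction requires a direct comparison.

The supposed results would therefore establish neither that TPM2 and CNN1 outperform the established markers nor that they predict survival at all, although a modest association remains possible. All four should be analysed identically, preferably as continuous standardised variables in Cox models adjusted for age and stage. The useful tests are whether either new marker adds information to a model containing ACTA2 and TAGLN, and whether it improves cross-validated concordance. Any optimised cutpoint needs a permutation-corrected P value and validation, unchanged, in an independent cohort.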